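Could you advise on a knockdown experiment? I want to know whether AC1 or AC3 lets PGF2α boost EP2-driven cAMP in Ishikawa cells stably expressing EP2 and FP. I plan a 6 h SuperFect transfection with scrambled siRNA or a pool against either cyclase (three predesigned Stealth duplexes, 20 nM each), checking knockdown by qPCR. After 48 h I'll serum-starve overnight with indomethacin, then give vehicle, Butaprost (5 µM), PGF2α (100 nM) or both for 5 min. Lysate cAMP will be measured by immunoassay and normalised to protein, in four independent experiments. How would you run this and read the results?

My first thought is whether one pool could silence both cyclases. They are related, but efficient cleavage needs a near-perfect match over about 19 bases, which predesigned duplexes are screened to avoid. To misassign the effect, a pool would probably have to remove half or more of the other isoform. That seems unlikely, and measuring both transcripts in every condition would reveal it.

Next I wonder whether knockdown and readout coincide. The assay falls roughly 65 to 70 h after transfection. Assuming a protein half-life of about a day and 80% mRNA loss, I'd expect roughly 30% of the enzyme to remain, or less with cell division. Silencing usually lasts four days or so, so the timing fits, although a residual boost wouldn't surprise me.

Could the cAMP response run out of room? Butaprost at 5 µM may nearly saturate EP2, but FP can still raise cyclase activity downstream, through calcium signals that arrive within seconds. Even tens of micromolar cAMP is small beside millimolar ATP. Phosphodiesterases can turn cAMP over within a minute or so, but that background is shared across the siRNA groups and should leave a measurable rise at 5 min.

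I'd run it as planned, matching scrambled siRNA to the 60 nM total, taking RNA at assay time and diluting lysates into the standard curve. After subtracting basal, I'd calculate the boost for each siRNA as the combined response minus the two single responses, also expressing it relative to Butaprost alone. I expect little from PGF2α alone. If one pool shrinks the boost while sparing the other transcript and most of the Butaprost response, that implicates its cyclase, which I'd confirm with individual duplexes. Partial losses with both suggest shared involvement, while proportional falls in the Butaprost and combined responses suggest reduced cAMP capacity generally.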